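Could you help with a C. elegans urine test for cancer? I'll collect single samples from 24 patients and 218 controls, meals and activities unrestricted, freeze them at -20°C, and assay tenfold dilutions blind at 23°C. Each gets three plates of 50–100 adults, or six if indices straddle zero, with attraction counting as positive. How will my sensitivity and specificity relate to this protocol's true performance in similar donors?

My first thought is urine concentration. With unrestricted drinking and meals, spot samples can differ roughly tenfold, so a fixed tenfold dilution leaves the worms seeing quite different doses. Since odour preference can reverse with dose, some donors could be misclassified. But would that bias the estimates? The protocol being evaluated includes unrestricted sampling and a fixed dilution, so similar future donors will bring the same variation. Those errors belong to its true performance, and the study will count them. Adjusting for creatinine might improve the test, but that would be a different protocol.

Next I compare counting noise with the signal. With about 75 worms per plate, the chemotaxis index has a sampling error of roughly 0.12, falling to about 0.07 over three plates and 0.05 over six, with plate variation adding more. A sample with a true index of 0.2 should usually be called correctly, while one near 0.03 will often flip. Could adding plates when indices straddle zero flatter the results? I don't see how, provided that the final call follows a fixed rule such as the sign of the overall mean. The retesting is blind, applies to both groups and would also be used in practice.

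That leaves the number of donors as the main limit on precision. Each patient moves sensitivity by about four percentage points, whereas each control moves specificity by about half a point. If 22 of 24 patients tested positive, I would get 92% sensitivity with a 95% interval of roughly 73–99%. If 207 of 218 controls tested negative, I would get 95% specificity with an interval of roughly 91–97%.

I would therefore expect your sensitivity and specificity to be approximately unbiased estimates of this protocol's performance in similar donors. Keep the zero threshold fixed and report both with exact binomial intervals, expecting sensitivity to be much less precise than specificity.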